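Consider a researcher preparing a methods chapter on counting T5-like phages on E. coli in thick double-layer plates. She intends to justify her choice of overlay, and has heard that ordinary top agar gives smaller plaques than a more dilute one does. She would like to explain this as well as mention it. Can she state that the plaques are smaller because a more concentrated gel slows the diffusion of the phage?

Yes. Concentrated gels slow phage diffusion, and plaques grow less as a result. Her choice of overlay follows from the way a plaque forms.

First, an infected cell releases progeny, which must diffuse through the gel to reach other cells. Repeated rounds of infection widen the clearing while the lawn is growing.

Second, slower travel means less ground covered in that time. For these phages, plaques in 0.5-0.75% agar reach only a quarter to a third of their width in 0.3% agar.

Third, the titer is the number of visible plaques times the dilution factor, divided by the volume plated. Every particle that fails to leave a visible plaque is omitted, and conventional overlays give titers two- to fourfold lower. Here her wording should be more guarded, as the deficit could come from fewer successful infections or from clearings too tiny to notice.

Fourth, percentage is not the only consideration. At 0.2-0.3%, agarose yields about a third fewer plaques than agar, with half the width at best. Its greater gel strength is the leading explanation for the size difference, ahead of any help with attachment or spread from agar's minerals or charged polysaccharides.

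The recipe is therefore dilute agar. She should prepare 3 g per liter of LB and combine 10 mL at 47 °C with 100 μL of diluted phage and 200 μL of host. This goes onto a 1.5% agar base, sets for 30 minutes at 20 °C, and incubates overnight at 37 °C. Dropping to 0.2% approximately doubles the width, adds setting time and hardly alters the count. Samples to be compared must share one recipe.

She should specify 0.3% agar and write, without qualification, that more concentrated overlays give smaller plaques because they slow phage diffusion.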